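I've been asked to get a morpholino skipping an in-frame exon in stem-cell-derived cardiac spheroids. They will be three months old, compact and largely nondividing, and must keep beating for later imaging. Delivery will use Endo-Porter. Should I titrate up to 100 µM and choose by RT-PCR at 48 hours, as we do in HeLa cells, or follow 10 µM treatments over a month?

What bothers me is that the 48 hours belongs to HeLa cells. A cutoff suited to something quick makes anything gradual look feeble. Leaves engineered to make the bioplastic PHB have this problem: harvested when fluorescent reporters peak, working constructs seem dead, probably because polymer gathers slowly.

Skipped RNA could be my polymer. I'd underrate the low concentrations, choose a high one, and perhaps injure the spheroids for nothing.

I'll take the month. In mature retinal organoids, one 10 µM dose can build to about a third skipped by week four, and weekly doses to over half, whereas toxicity rises from 25 µM. That evidence is slim, and heart cells may differ. I'll therefore run single and weekly doses with matched control oligos, sample every week, and measure lactate dehydrogenase release. If my suspicion is right, skipping should keep increasing after week one. While it does, I'll add time or doses and leave the concentration alone.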